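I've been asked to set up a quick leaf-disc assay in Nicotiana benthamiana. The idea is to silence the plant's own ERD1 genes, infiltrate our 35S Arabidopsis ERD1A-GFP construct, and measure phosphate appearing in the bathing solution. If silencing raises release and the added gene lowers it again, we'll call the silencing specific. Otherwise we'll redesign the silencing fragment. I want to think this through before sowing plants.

The 35S promoter on the rescue construct is what catches my eye. Overexpressed ERD1A-GFP raises phosphate release from these leaves even with nothing silenced. Export by protein that reaches the cell surface is the likely cause, though increased secretion remains possible. Either way, my rescue could look like a failure with a perfectly specific fragment.

In the Arabidopsis knockout, strong expression gives two to three times normal efflux despite restored growth, while the native promoter brings efflux back to normal. So I want the native-promoter fusion. Infiltration delivers many copies, though, and I can't count on getting a normal dose in another species.

I'll first confirm that the fusion is expressed in unsilenced leaves and compare their release with empty vector, following nitrate too as a leakage check. If phosphate stays level, I'll test rescue in silenced leaves, making sure that the transgene escapes silencing. If it rises, I'll move to stable native-promoter lines. We won't redesign the fragment on the strength of a 35S result.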